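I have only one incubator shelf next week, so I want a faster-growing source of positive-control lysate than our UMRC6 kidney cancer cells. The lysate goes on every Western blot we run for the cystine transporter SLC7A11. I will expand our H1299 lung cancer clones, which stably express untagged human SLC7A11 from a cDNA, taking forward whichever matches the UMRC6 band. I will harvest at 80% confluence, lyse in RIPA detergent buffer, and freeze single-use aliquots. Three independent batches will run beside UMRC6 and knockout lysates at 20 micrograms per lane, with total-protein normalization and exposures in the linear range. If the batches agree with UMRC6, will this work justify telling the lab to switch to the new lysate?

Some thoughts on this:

Will protein made from a cDNA run where the UMRC6 protein does? It is human and untagged, so there is no added mass or altered epitope. SLC7A11 is hydrophobic and often migrates below its calculated size, but that behavior belongs to the polypeptide and should carry over between cell lines. Its disulfide link to SLC3A2 breaks in reducing sample buffer, so a different supply of that partner should not move the band. Excessive expression could swamp neighboring lanes, but choosing a matching clone and using linear exposures deals with that.

Could the extra transporter harm the culture? It exports glutamate and imports cystine, which the cell reduces to cysteine at the expense of NADPH. Because glucose supplies much of that NADPH, cells with abundant SLC7A11 can die when glucose runs out. Here, though, they are being expanded routinely and harvested at 80% confluence, with no starvation step. The chosen clone will also carry roughly the level that UMRC6 already tolerates. I see little reason to expect the harvest to fail.

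What might RIPA do beyond extracting the protein? Lysis releases proteases, and solubilized membrane proteins can aggregate with harsh heating or repeated thawing. Those liabilities apply equally to UMRC6 lysate, and single-use aliquots remove the repeated thawing. Any smearing or loss peculiar to the new preparation would be visible in the side-by-side lanes.

Could the lung cancer background supply a misleading band? An unrelated protein would have to match both the position and the intensity of the real one, in cells deliberately expressing the target, while being absent from the knockout lane. That seems remote. A positive control needs to show that transfer and detection worked, and tissue of origin has little bearing on that. Three independent batches, normalized to total protein, will show whether it does so reproducibly.

Yes, I am confident that agreement across those batches would justify telling the lab to switch. Proceed with the expansion and comparison as described.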